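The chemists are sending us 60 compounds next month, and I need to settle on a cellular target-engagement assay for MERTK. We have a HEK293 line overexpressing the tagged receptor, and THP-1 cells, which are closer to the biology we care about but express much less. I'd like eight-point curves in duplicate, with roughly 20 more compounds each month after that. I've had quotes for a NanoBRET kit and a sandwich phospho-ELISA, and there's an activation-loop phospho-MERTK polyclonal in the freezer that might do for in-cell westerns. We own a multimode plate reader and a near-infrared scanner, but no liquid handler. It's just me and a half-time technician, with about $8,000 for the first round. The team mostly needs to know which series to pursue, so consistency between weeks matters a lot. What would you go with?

I'd go with NanoBRET in HEK293. Its ratiometric, wash-free readout suits manual pipetting and weekly comparisons. You'll need a MERTK-NanoLuc fusion, so check that the quote covers the construct, tracer and about 1,500 wells, including controls and repeats.

Budget for twelve to fifteen white 96-well plates. Freeze one large cell batch, fix the tracer near or below its EC50, and incubate compounds for two hours. Include a reference such as UNC2025 on every plate. Before ordering, confirm that your reader has 450 nm and roughly 610 nm long-pass luminescence filters.

Then test two or three compounds per series in THP-1 by phospho-ELISA. That ELISA, on your existing HEK293 line, is also the fallback. Skip the in-cell western, since activation-loop polyclonals often cross-react and vary between lots.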